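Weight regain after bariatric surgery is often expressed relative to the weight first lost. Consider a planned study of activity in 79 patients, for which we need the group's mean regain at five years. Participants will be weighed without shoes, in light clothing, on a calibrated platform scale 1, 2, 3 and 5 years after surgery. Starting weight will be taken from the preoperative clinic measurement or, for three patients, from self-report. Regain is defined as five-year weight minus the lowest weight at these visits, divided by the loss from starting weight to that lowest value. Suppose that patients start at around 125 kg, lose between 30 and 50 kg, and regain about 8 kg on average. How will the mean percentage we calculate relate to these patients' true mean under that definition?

The detail that stands out is that three starting weights are self-reported. People often understate their weight, and starting weight enters the denominator of this measure. An understated value makes the initial loss look smaller and therefore makes the percentage regained look larger. The numerator is unaffected, because the five-year and lowest weights both come from the calibrated scale.

To size the effect, take a typical patient who falls from 125 kg to 85 kg and then regains 8 kg. The true regain is 8/40, or 20%. If that patient reported a starting weight 5 kg too low, we would calculate 8/35, or about 23%. Were all three patients to make that error, the group mean would rise by about 3 × 3/79, or roughly 0.1 percentage points. Even if all three understated by 10 kg and had lost only 30 kg, each would move from about 27% to 40%, shifting the mean by only about half a point. The losses are large enough that no denominator comes near zero, so none of these ratios can become extreme enough to dominate the average.

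Clothing and day-to-day fluctuations add perhaps a kilogram of noise to individual weighings, which largely averages out over 79 people. A patient may also reach a lower weight between visits, but our definition uses the lowest weight at the scheduled visits, so that introduces no error in the quantity we set out to measure.

The calculated mean will therefore closely match these patients' true mean under the stated definition, at roughly 20% of the weight initially lost, with self-report probably contributing no more than a few tenths of a percentage point. We can calculate each patient's percentage and average all 79 as planned.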